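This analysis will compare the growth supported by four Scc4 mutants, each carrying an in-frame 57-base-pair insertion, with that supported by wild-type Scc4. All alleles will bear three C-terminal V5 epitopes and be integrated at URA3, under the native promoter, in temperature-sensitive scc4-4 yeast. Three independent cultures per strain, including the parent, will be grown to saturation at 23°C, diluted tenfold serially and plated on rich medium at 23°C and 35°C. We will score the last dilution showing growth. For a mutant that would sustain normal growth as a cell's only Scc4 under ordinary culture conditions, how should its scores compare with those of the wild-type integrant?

Let's start with what complementation of a temperature-sensitive allele relies on. Warming must disable the resident protein while leaving the test protein working. We can expect that of wild-type Scc4, but our mutants each carry 19 extra amino acids in a largely helical repeat protein, so we should ask whether they share its heat tolerance.

An insertion could leave Scc4 functional at 30°C but unstable at 35°C. We would then score it as defective, and the 23°C plate would not expose the mistake because scc4-4 supports growth there. For that to happen, though, the protein must fall below the amount needed for growth within that five-degree interval. Insertions in the folded core tend to fail at ordinary temperatures too, whereas those compatible with normal growth usually occupy loops or other tolerant sites. We have specified a mutant that grows normally, and 35°C is within yeast's usual growth range. Heat sensitivity is possible for a particular allele, but it is the less likely outcome.

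We might also worry about the V5 tags or expression from URA3. The wild-type integrant shares both, however, so its rescue of the parent checks them directly. Our tenfold endpoint is also coarse, so a small loss of fitness would probably change colony size without changing the score.

We should therefore expect this mutant to grow to the same last dilution as the wild-type integrant at both 23°C and 35°C, give or take one step from plating variation. The parent should match them at 23°C and fall several dilutions short at 35°C. If one of the four mutants does fail at 35°C, a plasmid shuffle in an scc4 deletion at 23°C or 30°C would distinguish heat sensitivity from general loss of function.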